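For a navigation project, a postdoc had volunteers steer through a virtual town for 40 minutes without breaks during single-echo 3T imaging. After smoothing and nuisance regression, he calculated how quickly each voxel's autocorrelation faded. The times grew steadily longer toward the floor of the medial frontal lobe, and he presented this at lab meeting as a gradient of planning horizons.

His gradient runs straight toward the sinuses, where weak signal can carry sluggish artifacts that survive denoising and resemble sustained planning. The evidence for this is mixed, so his own voxels must decide. He should compute temporal signal-to-noise ratio, dividing each voxel's original mean by its standard deviation over time, and see whether decay lengthens as it falls. He should then regress decay on that ratio, separately here and in another scanner's data, and correlate the residuals. A gradient surviving in both merits further study, though it is not necessarily neural.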